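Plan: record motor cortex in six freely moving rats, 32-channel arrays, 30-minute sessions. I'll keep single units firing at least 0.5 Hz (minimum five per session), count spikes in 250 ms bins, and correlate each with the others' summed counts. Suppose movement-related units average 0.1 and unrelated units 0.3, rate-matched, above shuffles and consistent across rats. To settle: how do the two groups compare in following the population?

Each correlation measures how closely a unit's count rises and falls with the rest of the recorded population. Leaving the unit out of the sum prevents self-correlation, and rate matching removes the advantage that faster-firing cells have. Thirty minutes gives 7,200 bins, so sampling error per unit is roughly 0.01 to 0.03, allowing for some dependence between bins. That is small beside a gap of 0.2.

Could 250 ms bins hide fast coordination in the movement-related units? Spikes that coincide within a few milliseconds nearly always land in the same bin, so they still contribute, although their precise timing is lost. Finer bins would probably lower the correlations and address millisecond synchrony, which is a separate question. Population rate fluctuations and movements both unfold over hundreds of milliseconds, so this width suits the comparison.

Both groups exceed the shuffles, and the difference repeats across rats. Movement-related units therefore follow the population more weakly than unrelated units, with about a third of the correlation at this timescale, though they remain coupled to it.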